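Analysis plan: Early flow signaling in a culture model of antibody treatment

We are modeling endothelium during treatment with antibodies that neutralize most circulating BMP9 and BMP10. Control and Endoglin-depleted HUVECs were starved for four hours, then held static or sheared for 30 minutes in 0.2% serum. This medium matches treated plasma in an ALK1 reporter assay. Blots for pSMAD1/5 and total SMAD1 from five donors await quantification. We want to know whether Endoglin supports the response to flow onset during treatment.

The conventional comparison uses starved cells in low serum, which can overstate how much a normal vessel needs Endoglin. Such medium supplies roughly 1–30 pg/mL BMP9, whereas normal blood far exceeds the 50 pg/mL or so needed for half-maximal ALK1 activation. A claim about untreated vessels would therefore require unstarved cells in 20% serum, sampled early and after adaptation.

Here the target is ligand-depleted blood, and the medium matches its activity. There is no mismatch to correct, so we will proceed conventionally.

1. We will verify depletion for each donor and normalize pSMAD1/5 to total SMAD1.
2. We will define induction as log2(sheared signal/static signal).
3. The primary estimate will be knockdown induction minus control induction, averaged across donors, with a paired 95% confidence interval.
4. We will display static and sheared signals separately to expose baseline shifts.

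An interval wholly below zero, unexplained by a raised baseline, will support a role for Endoglin. Conclusions will cover the acute response of ligand-deficient cultures. Sustained flow and intact vessels would need their own experiments.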